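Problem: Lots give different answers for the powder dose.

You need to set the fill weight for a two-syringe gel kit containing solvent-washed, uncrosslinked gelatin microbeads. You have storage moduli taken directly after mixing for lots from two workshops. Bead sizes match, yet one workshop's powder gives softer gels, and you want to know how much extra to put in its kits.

Extra powder may only mask slow hydration, so read the drying records first. Beads exposed to high vacuum take up water sluggishly, even if never warmed, and therefore gel later under shear. Soak such lots for one hour before mixing, then measure again. Recovered stiffness means that hydration was the limit. For kits used instantly, have both workshops dry their beads in air at atmospheric pressure for 24 hours, at 25 °C and about 25% relative humidity, and set the fill weight from that powder. Only one gelatin supports this advice, so let the soak check guide you.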